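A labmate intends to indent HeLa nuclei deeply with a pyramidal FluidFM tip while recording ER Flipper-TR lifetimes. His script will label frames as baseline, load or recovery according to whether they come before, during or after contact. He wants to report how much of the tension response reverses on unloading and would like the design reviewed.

The recovery label is wrong for the first frames after contact. In these cells, withdrawing a pyramid lifts lifetime above its loaded level in the ER, nuclear envelope and contact site, so his calculation would show negative reversal. He should subtract the last contact value from the first withdrawn value, per cell and region, and compare that with fluctuations and drift during loading. For recovery itself, he should switch to a sharpened cylinder, which avoids the rise, while allowing for its stronger nuclear deformation and lower puncture force.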